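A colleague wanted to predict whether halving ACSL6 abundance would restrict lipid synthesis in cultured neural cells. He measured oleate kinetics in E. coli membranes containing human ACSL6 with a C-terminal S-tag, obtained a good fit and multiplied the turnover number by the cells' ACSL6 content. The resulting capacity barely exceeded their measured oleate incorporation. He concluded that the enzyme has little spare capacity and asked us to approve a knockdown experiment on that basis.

The prediction is premature because it treats the fusion's turnover as native. ACSL6 tagged at its C-terminus can run roughly tenfold slower than the N-terminally tagged form and still fit well. If that happened here, the apparent bottleneck could conceal ample reserve, even after knockdown. Literature values from similar fusions would offer no independent support.

He should first rebuild the full-length enzyme with an N-terminal hexahistidine tag and short linker, placing a stop directly after the native coding region. He should express it, the original fusion, untagged enzyme and empty vector in separate cultures. After repeating the oleate series below 20% conversion, he should divide background-subtracted rates by ACSL6 content, using one anti-ACSL6 antibody and counting monomers and dimers.

He can then refit both constants and recalculate capacity as turnover number × cellular ACSL6 amount, preferring untagged values wherever the constructs disagree.

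Simply multiplying his estimate by ten would be unsound. The evidence is sparse, other groups' findings conflict, and Km may also shift. His own comparison must establish the effect before it guides the knockdown.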